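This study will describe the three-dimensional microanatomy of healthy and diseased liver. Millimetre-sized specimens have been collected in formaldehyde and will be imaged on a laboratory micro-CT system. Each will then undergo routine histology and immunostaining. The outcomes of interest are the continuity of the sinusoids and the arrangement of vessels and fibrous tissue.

Soft tissue is visible to X-rays only insofar as it differs from whatever fills its spaces. Paraffin offers a small difference, which yields cellular detail in some laboratories and little in others, especially with liver. We will therefore test our scanner before embedding the collection.

**Pilot.** Narrow, unstained paraffin cores will receive long scans, drift correction and phase retrieval. We will retain paraffin if sinusoids can be followed between slices and agree with stained sections of those cores.

**Fallback.** Otherwise, we will freeze-dry unstained specimens, since air roughly triples the density step. Fixed tissue will be acidified with acetic acid, washed in phosphate-buffered saline followed by ultrapure water, dehydrated in ethanol, snap-frozen and lyophilised. After dry scanning, it will be rehydrated and embedded for H&E and immunostaining.

**Interpretation.** Dried specimens may retain about 30% of their volume with their organisation largely intact. We will record size before and after drying and will not report scanned dimensions as native ones. Because validation is sparse, adjacent tissue processed conventionally will control for damage and for each antibody.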